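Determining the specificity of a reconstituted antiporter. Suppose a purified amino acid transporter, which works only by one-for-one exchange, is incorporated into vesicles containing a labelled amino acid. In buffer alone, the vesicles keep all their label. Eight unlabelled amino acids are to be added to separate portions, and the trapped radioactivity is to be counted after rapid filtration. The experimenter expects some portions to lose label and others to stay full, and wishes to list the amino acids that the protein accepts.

A hasty report might dismiss the full vesicles as uninterpretable, borrowing a caution from cell assays. That caution applies where probe already escapes and a substrate can slow its exit, as sumatriptan does with dobutamine in OCT1-overexpressing HEK293 cells. These vesicles have no baseline efflux to slow, and every transported partner must drive label out.

The standard calculation therefore applies: fractional release equals 1 − (treated counts/buffer counts). List amino acids that cause release as substrates, and report the others as not detectably exchanged at the concentration tested.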